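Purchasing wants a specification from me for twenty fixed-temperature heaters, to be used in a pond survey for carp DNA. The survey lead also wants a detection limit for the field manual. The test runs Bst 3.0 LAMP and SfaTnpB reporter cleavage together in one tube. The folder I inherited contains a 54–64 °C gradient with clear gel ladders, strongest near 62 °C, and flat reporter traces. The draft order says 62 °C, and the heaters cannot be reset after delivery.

Both the order and the detection limit depend on the temperature, and this gradient cannot supply it. The ladders show where the polymerase thrives, but the field crew will read reporter cleavage. Because one activated SfaTnpB cuts reporter after reporter, product invisible on a gel can give a bright tube. I should trade yield for nuclease activity, which probably means 46–48 °C. Its stand-alone tolerance of about 55 °C is only an upper bound. I cannot tell whether heat or excess amplicon flattened those traces, but either argues for cooling.

I am holding the order until I have done the following.

First, I scan complete reactions every two degrees from 42 to 54 °C, each with roughly 1,000 copies and its own no-template partner. Reporter fluorescence above that partner is the score, ladder or no ladder.

Second, I look for interference by supplying the nuclease with a constant dose of heat-inactivated amplicon and adding primers, polymerase, both or neither. If cleavage drops, I titrate them down, starting with primers at one-third and polymerase and the remaining LAMP reagents at about 70%. Nuclease, guide and reporter stay at 250, 750 and 250 nM.

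Third, I take the revised mix through the cooler settings with replicate dilutions reaching a few copies per microlitre, read at 40 minutes. I choose the setting that reliably finds the least DNA with clean controls, preferring the brighter one in a tie. A winner at either end means scanning further.

Fourth, I compare against qPCR on pond extracts and DNA from related fish, because lower temperatures may allow mispriming.

Only then do I specify the heaters and measure the detection limit in pond extract at that setting. My expected range has little evidence behind it across primer sets, and anything under 46 °C is exploratory, so the purchase must rest on our own runs.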